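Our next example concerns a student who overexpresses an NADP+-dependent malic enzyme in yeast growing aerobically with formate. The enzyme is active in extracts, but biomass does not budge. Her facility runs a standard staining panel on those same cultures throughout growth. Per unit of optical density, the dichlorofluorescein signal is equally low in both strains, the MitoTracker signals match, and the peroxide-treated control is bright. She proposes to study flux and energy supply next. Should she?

Final biomass records an enzyme's benefit minus its cost. When extra NADPH raises reactive oxygen species, the damage can erase the gain, and we would then compare both strains with and without an antioxidant. Labs see that rise in some strains and a fall in others, so always check your own. Now look at her panel. She has already checked: oxidants are low, mitochondria are unaffected, and the probe responds. Nothing points to an oxidative cost. She should go ahead and measure flux in living cells, followed by ATP supply and assimilation.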